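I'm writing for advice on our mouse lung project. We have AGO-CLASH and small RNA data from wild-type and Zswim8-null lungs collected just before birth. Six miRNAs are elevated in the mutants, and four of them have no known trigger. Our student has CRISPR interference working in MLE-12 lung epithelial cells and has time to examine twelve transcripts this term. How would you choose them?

I would choose three per unexplained miRNA by the strength of their 3′ pairing, which is what usually commits AGO to degradation. Picking the most frequent chimeras would favor well-expressed, easily ligated ordinary targets, so keep your read threshold low.

First, lengthen peaks by about 10 nucleotides upstream and model the duplexes. Retain UTR and noncoding sites with perfect seed matches. Reject any with over seven consecutive mismatches beyond the seed, or without six consecutive pairs in the miRNA's terminal 13 nucleotides. Insist on positive vertebrate phyloP in both paired regions.

Second, run RNAhybrid with only the miRNA's 3′ region and select the lowest free energies. Other groups have had uneven results, so use your two explained miRNAs to check the ranking.

Third, make sure MLE-12 cells express the candidates and degrade these miRNAs through ZSWIM8. Look for two guides that each lift the miRNA but leave its passenger unchanged, then delete the genomic site. If removing ZSWIM8 lifts it further, look for a second trigger. Warn your student that most candidates will probably fail.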